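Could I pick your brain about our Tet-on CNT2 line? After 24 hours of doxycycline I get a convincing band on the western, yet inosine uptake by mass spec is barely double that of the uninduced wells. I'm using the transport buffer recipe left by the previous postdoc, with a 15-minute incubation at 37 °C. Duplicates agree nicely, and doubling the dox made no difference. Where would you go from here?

I'd first shorten the uptake to about a minute and check that buffer recipe. Fifteen minutes is long for inosine, and more dox is unlikely to help. These are my suspects, in order.

- Inosine is being metabolised. Purine nucleoside phosphorylase rapidly cleaves it, so the remaining inosine underestimates transport. Try 0.5, 1, 2 and 5 minutes, ideally with labelled inosine to avoid endogenous background.
- Equilibrative transporters are masking CNT2. Add 10 µM dipyridamole 15 minutes beforehand, during uptake and in three ice-cold washes.
- The buffer lacks sodium. CNT2 needs it, so look for about 140 mM NaCl at pH 7.4 and make sure you haven't inherited the choline or NMDG control recipe.
- The uninduced cells are leaky. Compare them with parental cells, and use tetracycline-free serum if they show sodium-dependent uptake.

One plate should sort out most of this. Test induced, uninduced and parental cells with 10 µM inosine for one minute, all with dipyridamole, in fresh buffer with and without sodium. Include wells without inosine to measure the endogenous signal.

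If the controls stay high, compare dipyridamole with 50 nM nitrobenzylthioinosine (which blocks only ENT1) and no inhibitor, and keep whichever gives the best ratio. Dipyridamole can raise the control signal with unlabelled uridine, possibly by trapping the cells' own supply, though inosine may behave differently.

If the window remains small, try ribavirin, a CNT2 substrate that is less rapidly broken down, making sure it separates from endogenous uridine on your column. If that fails too, check localisation by surface biotinylation or staining, because a western also detects protein stuck inside the cell.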